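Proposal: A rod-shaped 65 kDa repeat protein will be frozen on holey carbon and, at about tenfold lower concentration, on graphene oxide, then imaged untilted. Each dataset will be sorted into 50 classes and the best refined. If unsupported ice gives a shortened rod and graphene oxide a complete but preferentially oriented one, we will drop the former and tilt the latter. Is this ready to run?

Review: The decision rests on letting the best classes speak for everything collected. Abundant forms win such a contest, because numbers make averages clean, while scarce forms end up in the blurred leftovers. Your shortened rod could therefore coexist with complete rods in orientations missing from graphene oxide, and you would throw those away.

Please add a step before proceeding. From the entire unsupported stack, remove the well-populated short classes. Reclassify the rest in 2D with more than 50 classes, repeating until complete views stop appearing. Don't substitute 3D classification, which seems less discriminating here, though experience is thin. Merge detailed, full-length classes with the graphene oxide particles if their orientations are complementary. Should views still be lacking, pilot a 30–35° tilt to see whether the added coverage outweighs the lost signal.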